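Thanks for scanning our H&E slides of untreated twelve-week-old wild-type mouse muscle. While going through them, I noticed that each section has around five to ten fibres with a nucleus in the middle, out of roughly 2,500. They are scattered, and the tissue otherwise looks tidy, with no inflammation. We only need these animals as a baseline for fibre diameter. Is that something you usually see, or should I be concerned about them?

Yes, that's normal, and there's no need for concern. Five to ten out of 2,500 is 0.2 to 0.4%, comfortably below the 1 to 2% or so generally accepted in healthy adult mouse muscle. Such fibres probably reflect occasional repair after everyday wear, since nuclei can stay central for months in mice.

These animals are fine as your baseline. So few fibres will make no practical difference to the diameter distribution, so I'd leave them in and apply the same rule to your other groups. When you measure, use minimum Feret diameter, as it is the measure least affected by slightly oblique sectioning.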